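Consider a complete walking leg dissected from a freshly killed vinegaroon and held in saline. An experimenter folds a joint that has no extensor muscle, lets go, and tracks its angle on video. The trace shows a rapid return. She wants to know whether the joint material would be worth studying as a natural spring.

Open the fluid space first: remove the coxa, retest, then test one joint with both adjoining segments cut open midway.

The reason follows from the torques:

Opening torque ≈ elastic torque + P × dV/dθ.

Here P is excess internal pressure, and dV/dθ is volume gained per radian of opening. If a narrow coxa retains hemolymph, folding raises P even after detachment, so both terms mimic springs. Open ends make P nearly zero. Persistent fast extension therefore supports elasticity, while its loss suggests hydraulics. Evidence is slight and cuts cause damage, so confirm by measuring torque at controlled pressures.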